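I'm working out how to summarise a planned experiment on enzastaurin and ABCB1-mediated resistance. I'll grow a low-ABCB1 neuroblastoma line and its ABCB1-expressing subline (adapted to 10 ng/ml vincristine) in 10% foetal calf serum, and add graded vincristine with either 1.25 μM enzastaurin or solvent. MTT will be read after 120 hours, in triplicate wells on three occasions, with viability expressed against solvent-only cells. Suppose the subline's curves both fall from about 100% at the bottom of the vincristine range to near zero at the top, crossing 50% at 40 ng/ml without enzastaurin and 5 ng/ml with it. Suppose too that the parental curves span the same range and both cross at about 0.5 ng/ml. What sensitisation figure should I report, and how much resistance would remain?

Dividing one IC50 by another works most cleanly for a modulator that is harmless alone, with curves sharing the same top and bottom. Enzastaurin is a kinase inhibitor, so it might not behave that way: five days of exposure could suppress growth or MTT reduction and pull the 50% crossing down without any sensitisation.

Your normalisation would expose that. Because everything is expressed against solvent-only cells, enzastaurin toxicity would lower the start of the combination curve. To produce an eightfold shift it would have to lower it substantially, yet the curve starts at about 100%. Both curves also reach nearly zero, so their midpoints are comparable.

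The other possibility is that enzastaurin makes cells generally more vulnerable to vincristine, regardless of efflux. That should shift the parental curve too, and it stays at 0.5 ng/ml. The effect is therefore specific to the resistant subline and fits ABCB1 inhibition, although a drug-adapted line can carry other changes and these curves alone don't prove the mechanism.

Report eightfold sensitisation (40/5) at 1.25 μM enzastaurin in 10% serum, against about onefold, meaning none, in the parental line. Resistance relative to the parent falls from 80-fold (40/0.5) to tenfold (5/0.5). You could summarise it as: "Enzastaurin, which alone had no appreciable effect on viability, sensitised the ABCB1-expressing subline to vincristine eightfold, partially reversing resistance from 80-fold to tenfold."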